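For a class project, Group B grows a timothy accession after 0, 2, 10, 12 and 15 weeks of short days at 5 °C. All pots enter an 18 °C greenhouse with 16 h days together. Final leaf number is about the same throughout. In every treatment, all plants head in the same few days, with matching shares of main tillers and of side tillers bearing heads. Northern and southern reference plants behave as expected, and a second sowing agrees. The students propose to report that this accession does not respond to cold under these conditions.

**Question 1. When would an unchanged leaf count be a poor reason for this conclusion, and is that so here?**

It is a poor reason when it is the only evidence. Timothy often makes about the same number of leaves even when cold greatly speeds heading or is necessary for it. Here, however, the students also observed flowering, and the unchilled plants headed as promptly and completely as the chilled ones. They saw this at 16 h, a daylength that distinguishes accessions well, whereas 20 h could have substituted for cold. There is no hidden heading response for the counts to miss, so their reading is correct.

**Question 2. How should they get from their records to a classification?**

They first tabulate the proportion of plants heading in each treatment, stating that none failed. Because the unchilled plants headed, the accession is not cold-requiring.

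Next they compare heading dates across the chilling series and find no advance.

They then divide the number of generative tillers by the total and multiply by 100, once for main tillers and once for side tillers. They counted actual heads, so stems that merely elongated have not inflated these figures. Neither percentage rises with cold. Together with the unchanged dates, this excludes a facultative response.

Last, they confirm that the test could reveal a difference and that the result holds up. The reference plants separated as expected and the second sowing agreed, so both conditions are met.

**Question 3. What should the report say, and is more work needed first?**

It should say that the accession is unresponsive to chilling for up to 15 weeks at 5 °C when subsequently grown at 18 °C in 16 h days. The heading dates, tiller percentages and leaf counts can be presented together as consistent observations. There is no saturation time to estimate, because nothing improves on zero weeks. The students can submit their conclusion and raise this accession without chilling under the same conditions.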